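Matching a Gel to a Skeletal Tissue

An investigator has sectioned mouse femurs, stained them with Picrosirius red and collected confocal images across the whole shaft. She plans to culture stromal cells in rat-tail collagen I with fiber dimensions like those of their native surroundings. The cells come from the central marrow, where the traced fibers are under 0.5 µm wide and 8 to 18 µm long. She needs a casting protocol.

Ordinary collagen gels become a poor match when the target contains long, thick bundles, as perimysium, lung and bone matrix do. Such targets call for crowding with 8 kDa polyethylene glycol at 100% fractional volume occupancy. Here, although the sections include bone, the cells live among the short, fine fibers of marrow. Uncrowded collagen already resembles these, so the standard preparation is appropriate.

Neutralize the collagen to pH 7.5 on ice and dilute it in PBS to the working concentration, for example 1.1 mg/mL. Mix in the cells, cast, and incubate at 37 °C for one hour before covering with medium. Crowding or gelling in the cold would enlarge the fibers and move them away from the target.

Confirm the result on a cell-free gel by confocal reflectance, applying one ridge-detection procedure to both the gel and the marrow region. Widths this small approach the optical resolution limit, so slight differences deserve little weight. Record stiffness separately, and remember that agreement in fiber size does not establish agreement in density or alignment.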